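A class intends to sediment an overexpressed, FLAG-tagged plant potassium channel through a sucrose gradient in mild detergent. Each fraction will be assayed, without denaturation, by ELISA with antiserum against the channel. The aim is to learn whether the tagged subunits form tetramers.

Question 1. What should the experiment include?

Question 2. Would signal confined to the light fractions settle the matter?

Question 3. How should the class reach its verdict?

Answer 1. Assay every fraction with both antiserum and anti-FLAG, in separate wells. Include equally expressed, untagged wild type and channel-free cells, and test conductance independently.

Answer 2. No. On native blots of overproduced, c-Myc-tagged bacterial P66, antiserum misses one mutant's full-size complex that anti-tag reveals, while anti-tag misses another variant. If that carries over to this ELISA, which is uncertain, tetramers could go unnoticed.

Answer 3. Accept some assembly if either antibody specifically detects tetramers. Infer impaired assembly or stability when both find only lighter forms and wild type assembles fully.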